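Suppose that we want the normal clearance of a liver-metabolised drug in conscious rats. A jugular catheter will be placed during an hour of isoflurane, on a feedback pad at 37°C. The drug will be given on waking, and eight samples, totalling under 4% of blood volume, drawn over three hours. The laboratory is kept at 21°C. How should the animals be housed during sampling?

Blood loss is the usual concern, but so small a withdrawal is well tolerated. More important is that measurement starts just as artificial support stops. Functions suppressed by a treatment need not all return together, so a subject can look recovered while some internal condition is still sliding.

In this case, waking is the visible sign and core temperature the hidden condition. Hepatic metabolism generally slows in the cold, so we should suspect that ordinary cages would give too low a clearance, which we would then mistake for the normal value. The size of that error depends on the drug.

A rat maintained at 37°C throughout surgery can fall to around 34.5°C about 45 minutes into recovery at 21°C, with no active drug at all, and take hours to rewarm. Rapid elimination of isoflurane does not prevent this, probably because heat conservation and production remain impaired.

Therefore stand each cage half on a 37°C mat, from waking until about six hours later. Implant temperature loggers beforehand, set to read every five minutes, and pilot the arrangement. Accept it for the clearance study only if the traces stay above a preset limit, such as 36°C, throughout sampling.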